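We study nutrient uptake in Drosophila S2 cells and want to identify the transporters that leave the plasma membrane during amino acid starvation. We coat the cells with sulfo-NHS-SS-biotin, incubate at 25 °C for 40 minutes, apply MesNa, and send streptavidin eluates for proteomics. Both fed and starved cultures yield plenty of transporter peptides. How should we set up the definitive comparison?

Give each condition a labeled control that stays cold until it is stripped. MesNa can leave biotin outside, where it counts as uptake and distorts your starved-to-fed ratios.

Stain fixed, permeabilized cells with fluorescent streptavidin, and express their flow signals as fractions of unstripped cells. The cold control supplies r, and the warmed sample's excess over it supplies f. Surface carryover makes up r(1 − f) / [f + r(1 − f)] of the signal. A 2% residual with 10% uptake means roughly 15%, and slower transporters fare worse.

If your comparison cannot tolerate that, strip, quench, and incubate intact cells with 25–50 µg/mL free streptavidin for 30 minutes at 0–4 °C. Wash five times before lysing, or the excess will hide internalized label too. Treat the controls identically, and subtract their areas from each peptide before taking ratios. Measure surface abundance in both conditions as well.

Experience varies between labs and may not transfer to fly cells. Check that blocking brings cold controls down to unlabeled levels without dimming intracellular staining.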